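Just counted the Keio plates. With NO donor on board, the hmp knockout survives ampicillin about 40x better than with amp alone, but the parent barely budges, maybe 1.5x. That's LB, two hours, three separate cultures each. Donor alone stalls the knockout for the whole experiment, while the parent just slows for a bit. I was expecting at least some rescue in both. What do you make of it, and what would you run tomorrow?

It looks like real tolerance in the knockout, and LB may be hiding it in the parent. Hmp is the main aerobic route for removing NO, so the parent clears it and is killed while the knockout stays stalled. Rich broth also seems to help cells under NO keep the proton motive force (PMF) that β-lactam killing needs. You may have missed early protection too, though 1.5x alone is within ordinary plating noise.

Tomorrow I'd prioritize the first two of these, keeping your three cultures per strain.

1. Compare LB with minimal salts plus 0.4% glucose at the same doses, starting overnights in both today. I'd expect better rescue of the parent in minimal, though that's less certain for ampicillin than imipenem. Check that amp alone kills well in both. Include a nonlethal dose of the uncoupler CCCP, about 50 µM, with and without amp as a positive control.

2. Run it as a time course. Dose both strains at an OD600 of about 0.2, with untreated, donor, amp and combination arms, and plate at 0, 20, 40, 60, 120 and 240 minutes. Follow OD alongside. In LB, I'd expect killing of the parent to be delayed by about the length of its slowdown. Donor-only counts will show whether NO itself kills any of the knockout.

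3. If only CCCP protects the parent, try two and four times the donor dose, or repeat additions timed to its recovery. Check membrane potential with DiSC3(5), since killing despite strong, sustained depolarization would argue against the PMF explanation.

4. Stall both strains without NO. Chloramphenicol at about 20 µg/mL, added 15 minutes before amp, should protect both and shows how much survival simple stasis can give you.

5. Include spent donor and vehicle controls. Neither should protect if released NO is responsible.

Wash samples or treat them with β-lactamase before plating, since amp carryover hurts most at low dilutions. Recount at 48 hours, because NO-stressed knockout cells may form colonies late. Also compare the absolute amp-only survival of the two strains in today's data, as different baselines can distort those fold changes.

Before building on this, confirm the deletion by PCR and complement it, or transduce it into a fresh parent. Avoid an ampicillin-resistant complementation vector, whose β-lactamase would wreck the assay, and remember that the Keio strain already carries kanamycin resistance.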